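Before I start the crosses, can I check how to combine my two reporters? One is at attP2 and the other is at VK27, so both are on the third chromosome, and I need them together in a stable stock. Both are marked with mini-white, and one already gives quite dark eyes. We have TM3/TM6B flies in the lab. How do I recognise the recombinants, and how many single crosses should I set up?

Cross the two lines, then mate virgin females carrying both reporters to your TM3/TM6B males, since recombination only happens in females. The balancer stock must be white mutant for scoring. The sites are roughly 20 to 25 cM apart, so about one offspring in ten will carry both.

Pick the darkest-eyed males, comparing them with age-matched heterozygotes of each parent line. Look within a day of eclosion, before the colour saturates. Cross 10 to 15 singly to TM3/TM6B virgins, or 30 to 40 if you can't see a difference.

Once larvae appear, test each father by PCR for both inserts, or check for both reporters by fluorescence. Intercross the red-eyed TM6B offspring of positive males, and keep two or three independent lines.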